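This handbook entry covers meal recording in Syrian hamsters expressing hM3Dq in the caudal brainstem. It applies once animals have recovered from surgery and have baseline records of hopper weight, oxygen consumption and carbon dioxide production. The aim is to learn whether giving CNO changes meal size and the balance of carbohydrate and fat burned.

1. Test vehicle and 0.03, 0.1, 0.3 and 1 mg/kg CNO. The customary 1 mg/kg may induce a torpor-like state that imitates selective effects on meals and fuel. These doses come from mice, so verify them in hamsters.
2. Take body temperature at 0, 2 and 24 hours, because hopper records cannot reveal cooling.
3. Examine energy expenditure hour by hour, because suppression can be brief.
4. Collect meal data at the lowest effective dose that preserves temperature and expenditure. Otherwise, smaller meals may partly reflect a general metabolic slowdown.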